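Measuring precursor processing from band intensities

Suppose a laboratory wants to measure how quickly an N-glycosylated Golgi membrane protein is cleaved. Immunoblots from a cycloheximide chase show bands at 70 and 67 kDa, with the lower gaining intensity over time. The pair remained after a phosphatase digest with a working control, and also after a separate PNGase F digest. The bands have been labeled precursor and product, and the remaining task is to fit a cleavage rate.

The fit measures cleavage only if those labels are correct, and the digests have not established that. Two forms differing in phosphate can stay apart with either enzyme yet run together after both. The supposed cleavage rate could therefore describe dephosphorylation. A working control shows enzyme activity, but glycans or folding may still conceal the target's response.

Before fitting, choose a time point containing both bands and prepare mock, phosphatase, PNGase F and combined reactions. Include protease inhibitors and omit phosphatase inhibitors. Denature all four alike, add nonionic detergent, remove the glycans, and dephosphorylate last with the necessary cofactors. Compare the combined reaction directly with PNGase F alone.

If the bands unite, retain their summed intensity, and stay separate when phosphatase is inhibited, relabel them as probable phosphorylation states and set the cleavage model aside. If they withstand complete digestion, cleavage gains plausibility but still needs direct support, such as terminal peptide mapping. How often single digests mislead is unknown, so the assignment must be checked for the protein at hand.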